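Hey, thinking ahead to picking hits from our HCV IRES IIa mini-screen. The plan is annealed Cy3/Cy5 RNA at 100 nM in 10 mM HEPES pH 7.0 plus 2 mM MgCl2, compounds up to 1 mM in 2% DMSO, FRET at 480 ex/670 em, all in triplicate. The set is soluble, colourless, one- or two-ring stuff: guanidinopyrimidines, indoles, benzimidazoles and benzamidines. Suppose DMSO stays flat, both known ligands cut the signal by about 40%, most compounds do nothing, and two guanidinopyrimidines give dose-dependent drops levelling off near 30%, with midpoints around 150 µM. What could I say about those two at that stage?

A fall in Cy5 emission could reflect dye interference as well as reduced FRET, but that looks unlikely here. Small, colourless compounds should absorb negligibly at 480 or 670 nm. With dye lifetimes around a nanosecond, collisional quenching would be roughly 1% even at 1 mM. Direct association with a dye remains possible, though these small rings are poor candidates for it at 150 µM. Checking that directly excited Cy5 stays steady while Cy3 emission rises would settle it.

Guanidinopyrimidines can also be cationic, so general electrostatic binding could contribute in your low-salt buffer. However, 2 mM magnesium is more than tenfold above their midpoints, and inactive benzamidines would argue that charge alone is insufficient.

You could call both reasonable primary hits, with saturable responses consistent with binding IIa and opening its bend, and apparent EC50 values around 150 µM. Their effect is about three quarters that of your known ligands, although that need not mean the same binding site or conformation. I would take both forward to the dye check, competition with unrelated RNA and an independent binding assay. Selectivity and inhibition of IRES-driven translation would still need to be shown.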